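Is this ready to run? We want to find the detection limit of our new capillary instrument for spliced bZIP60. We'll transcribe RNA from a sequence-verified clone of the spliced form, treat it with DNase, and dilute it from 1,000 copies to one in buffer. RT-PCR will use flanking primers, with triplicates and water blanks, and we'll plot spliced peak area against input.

A faint product seen only after amplification invites the question of whether the procedure made it from something else. Reactive steps can convert a susceptible molecule into a convincing imitation of the target. With plant cDNA, PCR of unspliced bZIP60 can do this, probably because of its double hairpin, so those assays need a genomic DNA background subtracted.

That requires unspliced template, however, and your RNA comes entirely from a spliced clone. There is nothing in the dilutions to convert.

Go ahead as written. Check that the blanks are clean, fit the linear range, and take the lowest input that you consistently detect as the limit for this pure standard.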